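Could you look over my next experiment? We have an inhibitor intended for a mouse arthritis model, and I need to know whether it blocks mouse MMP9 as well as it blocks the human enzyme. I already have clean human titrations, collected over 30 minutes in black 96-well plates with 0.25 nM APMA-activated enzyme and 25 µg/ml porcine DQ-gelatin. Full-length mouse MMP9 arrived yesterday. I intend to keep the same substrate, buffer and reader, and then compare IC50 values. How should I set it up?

Your assay should transfer in the ordinary way. The substrate that calls for caution is human DQ-collagen IV, on which 1 nM mouse MMP9 reportedly stays at blank level even when active. You are using porcine gelatin, which both enzymes cleave, so go ahead with it.

1. Activate both full-length enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.

2. Prepare twofold enzyme dilutions centered on 0.25 nM for human MMP9 and 1 nM for mouse MMP9. These are convenient starting points and do not imply a fourfold difference in activity.

3. Add DQ-gelatin to 25 µg/ml, include no-enzyme blanks, and read for 30 minutes with your existing settings.

4. Fit the early, linear part of each trace. For each enzyme, choose a concentration that gives a rate well above the blank and lies in the range where rate is proportional to enzyme. If you also want to compare the preparations, calculate (sample slope − blank slope) / enzyme concentration within that range.

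5. Dilute the inhibitor over a range extending well above and below your human IC50. Run both enzymes in replicate on the same plate, with matched solvent content and preincubation time. Give each enzyme its own solvent-only control, and start the reactions by adding substrate.

6. Convert the slopes to percent inhibition with 100 × [1 − (inhibited − blank) / (uninhibited − blank)], using the uninhibited value for the same enzyme.

7. Fit a concentration-response curve for each species, and repeat on separate days to estimate the uncertainty. If an IC50 approaches the enzyme concentration, use a tight-binding analysis, since the amount of enzyme then affects the apparent potency.

Report the two IC50 values together with the substrate and enzyme concentrations. You can read them as a straightforward comparison of how well your compound inhibits gelatin cleavage by each enzyme.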